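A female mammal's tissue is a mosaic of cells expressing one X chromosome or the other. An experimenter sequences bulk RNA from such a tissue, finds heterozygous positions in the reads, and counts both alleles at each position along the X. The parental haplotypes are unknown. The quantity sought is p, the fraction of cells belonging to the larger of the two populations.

Ordinarily, one equates p with the folded allele fraction, max(r, 1 − r), where r is the reference share, but this ignores sample-wide imbalance.

Suppose inactivation is balanced, yet a homozygous second individual supplies a fraction m of a site's reads. The major allele's share becomes (1 − m)/2 + m, which is 0.70 when m = 0.4.

Mixing is only one possible cause, but nothing in this expression is X-specific, so autosomes should shift too. Therefore, analyze two size-matched autosomes identically, and reject the sample if either folded estimate reaches the empirical cutoff of 0.60.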